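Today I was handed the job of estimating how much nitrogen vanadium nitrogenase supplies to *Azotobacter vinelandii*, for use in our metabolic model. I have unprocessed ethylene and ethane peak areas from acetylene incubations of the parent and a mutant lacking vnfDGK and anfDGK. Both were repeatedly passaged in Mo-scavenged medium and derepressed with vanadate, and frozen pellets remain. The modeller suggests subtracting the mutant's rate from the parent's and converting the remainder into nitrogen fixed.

That subtraction could erase the flux I am meant to estimate. Under these conditions the mutant can produce about as much ethylene as the parent, with a similar ethane share of around 0.6%. It builds up NifDK, which may be using FeV-co, although that explanation is unproven. The parent may contain little NifDK, so the mutant does not represent its background. A difference near zero would not mean that Vnf is idle.

I will correct each strain against cell-free blanks and report the rates separately. Since ethane cannot tell me which protein is working, I will check the deletions by PCR, blot the pellets for NifDK, VnfK and VnfG, and request a ΔnifDK comparison.

I also need cellular Mo by ICP-MS, ideally below 0.7 pmol per mL at OD600 1. Multiplying by roughly 0.2 nmol ethylene/min per pmol will show how much activity leftover Mo could support.

Finally, matching acetylene rates need not mean matching N2 fixation. For the model, I will ask for direct ¹⁵N2 incorporation measurements and use the protein evidence to judge what can be credited to Vnf.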